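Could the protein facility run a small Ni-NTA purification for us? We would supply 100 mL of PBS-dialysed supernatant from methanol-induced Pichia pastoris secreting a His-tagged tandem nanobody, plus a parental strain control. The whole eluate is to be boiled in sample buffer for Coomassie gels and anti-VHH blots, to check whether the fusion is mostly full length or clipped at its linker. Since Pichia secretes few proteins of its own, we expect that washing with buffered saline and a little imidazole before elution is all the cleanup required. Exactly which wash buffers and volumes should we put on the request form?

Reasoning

The washes only need to make the sample clean enough to distinguish a tandem nanobody of roughly 30 kDa from single domains near 15 kDa. Pichia medium can interfere with nickel binding through low pH and small interfering compounds, but dialysis into PBS largely removes both problems.

Host mannans and other large polysaccharides survive dialysis and may carry over. They could matter in cell assays or biophysical measurements, but are unlikely to obscure this size difference on a denaturing gel. The parental strain may release somewhat different host proteins from a stressed producer, so an extra Coomassie band would not alone prove clipping. The anti-VHH blot resolves that ambiguity. Carried-over proteases have little opportunity to act once the eluate is boiled, so detergent washes or further chromatography would add little.

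Nickel capture will lose the untagged half of a clipped molecule. The tagged half should still bind, however, so linker cleavage remains visible, with about half the Coomassie staining per molecule of the intact fusion. That is adequate for deciding whether the product is mostly full length.

The simple cleanup is very likely sufficient. The form can request 0.5 mL of settled Ni-NTA resin, equilibrated with 5 mL of 20 mM sodium phosphate, 300 mM NaCl, pH 7.4, and mixed with the supernatant for one hour at 4 °C. The first wash should be 5 mL of that buffer containing 10 mM imidazole, and the second 5 mL containing 20 mM imidazole. Elution should use 2 mL containing 250 mM imidazole, with all buffers adjusted to pH 7.4 and the parental sample processed identically on separate resin.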